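Watching neutrophils engulf beads delivered by pipette, you might conclude that complement and antibody coatings are equally good signals to eat. You would be wrong, because in a mixed suspension these immune cells leave many bound complement-coated beads uneaten. The pipette's sustained contact possibly makes up for the poorer signal.

You could similarly dismiss the androgen receptor's role in forming stress granules, which are assemblies of RNA and protein. In prostate cancer cells on a receptor blocker, knockdown delays them under gentle stress, but not under intense stress, which probably bypasses the need for help. Each test supplies so much encouragement that the factor under study scarcely matters.

**Exercise**

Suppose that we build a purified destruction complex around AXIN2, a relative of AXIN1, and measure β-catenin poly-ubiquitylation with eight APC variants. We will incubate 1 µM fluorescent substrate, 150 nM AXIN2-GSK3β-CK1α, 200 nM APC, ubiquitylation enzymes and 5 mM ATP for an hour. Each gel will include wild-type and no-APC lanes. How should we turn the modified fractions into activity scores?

**Solution**

Any score depends on the distance between the references, and a powerful stimulus can lift the lower one most of the way to the top. Here the concentrated kinases stand in for the pipette and the intense stress. If the references reach, say, 0.55 and 0.65, an error of 0.05 spans half the scale, and a working variant could score zero.

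This crowding occurs with fully active AXIN1 complexes, where partially inhibiting GSK3 opens the APC effect to about sixfold. AXIN2 may differ, so first test both references across 0 to 20 µM CHIR-99021, starting your search around 5 µM and 30 minutes. If the same problem applies, their ratio should rise while the no-APC signal stays measurable. Use the best condition in every comparison tube, and only then score each modified fraction f as [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].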